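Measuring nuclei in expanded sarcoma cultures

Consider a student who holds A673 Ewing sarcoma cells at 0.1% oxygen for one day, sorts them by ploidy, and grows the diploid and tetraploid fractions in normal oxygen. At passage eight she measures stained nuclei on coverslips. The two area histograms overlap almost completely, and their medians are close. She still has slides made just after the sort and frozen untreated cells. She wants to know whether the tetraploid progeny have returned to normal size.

Overlapping histograms can arise because the smaller nuclei have caught up. A sorter records DNA content at one moment, and cells that were diploid after severe hypoxia may produce descendants with enlarged nuclei, possibly through delayed cytokinesis failure. Diploids that were never hypoxic are expected to keep their size. Comparing the exposed siblings alone therefore cannot distinguish shared enlargement from recovery.

The student needs an unexposed baseline. She should sort her untreated cells, grow both fractions to passage eight, and confirm along the way that the diploids remain stable. She then plots log2(area / unexposed diploid median) for all four fractions on common bins. Recovery would put both exposed fractions near zero. Doubled nuclear volume at constant shape would put them near 0.67, or about 1.6 times the reference area.

Her early slides will show which fraction moved. She should also measure present ploidy in every fraction, since area does not establish chromosome number. The evidence for delayed conversion is narrow, and contaminating tetraploids could mimic it, so purity checks and independent sorts are needed.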